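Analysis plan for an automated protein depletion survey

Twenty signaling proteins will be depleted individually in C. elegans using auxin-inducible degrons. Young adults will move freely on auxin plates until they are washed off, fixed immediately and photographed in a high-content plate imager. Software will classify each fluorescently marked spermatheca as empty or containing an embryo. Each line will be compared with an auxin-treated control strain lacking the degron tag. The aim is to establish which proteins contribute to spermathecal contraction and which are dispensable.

A table calling every line with control-level occupancy "dispensable" would overstate these images. Fixed samples capture retention in animals that were crawling, and that measure misses gpb-2 RNAi, in which about half of transits fail under immobilization. Locomotion might compensate for a weak spermatheca, or mounting might overtax it, but the analysis is the same in both cases. Our degron lines could include a similar case, so classification will proceed in stages.

First, lines with reproducibly elevated occupancy will advance directly.

Second, the remaining lines will be filmed alive after the same auxin exposure. Young adults will be held on 5% agarose with 0.05 µm polystyrene beads. One of each animal's first three ovulations will be recorded at one frame per second until exit, with a limit of 30 minutes.

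Third, the proportion of failed transits will be compared with that of auxin-treated controls on identical mounts and reported beside occupancy. Lines abnormal only in movies will be described as defective under immobilization.

We will enter unfilmed lines with normal counts as unresolved, and reserve "no defect detected" for lines that match controls in both assays.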